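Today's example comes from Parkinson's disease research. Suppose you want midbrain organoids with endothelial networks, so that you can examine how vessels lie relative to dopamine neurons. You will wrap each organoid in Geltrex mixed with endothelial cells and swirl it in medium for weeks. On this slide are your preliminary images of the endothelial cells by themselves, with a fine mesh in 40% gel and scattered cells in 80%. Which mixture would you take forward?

Most of you chose 40%, but I would take 80%. Think about what happens to that wrapping. It gradually degrades while the organoid grows outward, so the endothelial cells arrive at living tissue. They spread over it, join up and grow inward. The gel is a temporary delivery vehicle, and a denser one delivers later. Your slide contains no tissue, so it cannot show any of this.

Nor has anything on that slide been rinsed into a dish and shaken. At 60%, you get more branching than at 80%, but the droplets already break easily. Don't overcorrect, though, because around 95% the vessels become sparse and discontinuous.

So mix 20 µL of cold Geltrex with 5 µL containing 50,000 cells for each organoid. These percentages come from limited work on cerebral organoids, and midbrain tissue may differ. Try neighboring concentrations at the same cell density with real organoids and shaking, count intact droplets, and assess CD31 networks on the tissue. Soften the gel only if those networks fall short and softer droplets survive.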